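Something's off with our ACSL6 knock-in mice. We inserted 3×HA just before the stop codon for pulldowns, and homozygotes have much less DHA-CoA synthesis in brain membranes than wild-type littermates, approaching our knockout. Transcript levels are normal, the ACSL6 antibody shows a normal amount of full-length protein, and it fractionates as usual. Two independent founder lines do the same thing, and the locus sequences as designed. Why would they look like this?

The tag itself is most likely impairing catalysis. In this enzyme family, the C-terminal domain carries an essential lysine and rotates between the adenylation and thioester-forming steps. Even a short extension probably hinders that movement and can cut ACSL6 activity roughly tenfold while leaving a stable, correctly targeted protein. Two correct founder lines make an off-target mutation very unlikely. The penalty may not hold for every tag or isoform, so confirm it for yours.

The quickest test is to express untagged ACSL6, your exact HA fusion and an N-terminally tagged version separately in HEK293 cells, using the same brain splice variant and an empty-vector control. Assay membranes with DHA and oleate, subtract the vector background, and normalize with your ACSL6 antibody.

- If only the C-terminal fusion is weak, you have your answer and need to move the tag.
- If the fusion looks normal, titrate ATP, CoA and DHA, since saturating conditions can hide a raised Km.
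- If the kinetics also match, consider a brain-specific effect, such as a lost binding partner or altered splicing. Sequencing brain cDNA across the alternative gate exons is worthwhile at that point, because they influence DHA preference and a swap would not show on a blot.

For a replacement line, I would keep the C-terminus native and try a single HA with a short flexible linker at the N-terminus. ACSL6 has alternative starts and an N-terminal membrane anchor, so check that the site captures the brain isoforms and preserves both localization and activity before making mice. A poorly conserved surface loop is the fallback. I would not count on a longer linker rescuing the C-terminal fusion.

You may not need a new mouse, though. If your ACSL6 antibody immunoprecipitates, use it on wild-type brain solubilized in about 1% digitonin, with your knockout as the negative control.

Meanwhile, treat the homozygotes as strong hypomorphs and any HA interactors as provisional, even from heterozygotes, where the tagged protein is presumably just as impaired and may also suppress the wild-type enzyme through mixed dimers. Keep one line, since it could help separate the catalytic and structural roles of ACSL6.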